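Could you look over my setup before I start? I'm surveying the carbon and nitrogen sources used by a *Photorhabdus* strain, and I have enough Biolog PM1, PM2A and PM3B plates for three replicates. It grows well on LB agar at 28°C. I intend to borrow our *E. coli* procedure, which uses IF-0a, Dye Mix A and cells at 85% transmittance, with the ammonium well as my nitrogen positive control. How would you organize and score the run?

The most important change is to replace IF-0a. It has been reported to inhibit growth and respiration in *Photorhabdus*, so you could get faint plates full of false negatives. Choose another positive control too, since the strains tested were unable to use inorganic nitrogen.

1. Make a sterile M9 base, leaving out ammonium. It should contain 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, at pH 6.8. Include Dye Mix A at 1×. You won't need vitamins at 28°C.
2. Split it into two mixes. Add 0.05% w/v Casamino Acids to the one for PM1 and PM2A, and 20 mM D-mannose to the one for PM3B.
3. Before opening your arrays, try the M9 base against IF-0a with both supplements in each and the same dye and cell density. If IF-0a gives less color, the fluid is implicated. Testing supplements alone could make inhibition look like a missing nutrient.
4. Try several Casamino Acids levels with and without mannose. Keep the lowest that colors strongly with the sugar and barely without it, since excess amino acids raise the background. Check the nitrogen mix with glutamine or glutamate against no nitrogen.
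5. Swab 48-hour LB colonies into each mix until you reach 85% transmittance. For every plate, add 0.12 mL of that suspension to 11.88 mL of the same mix.
6. Load 100 µL into each well, and read all three replicates every 15 minutes for 48 hours at 28°C.
7. Count a substrate only if its curves reliably exceed the negative control on their own plates. Report this as respiration, and test growth separately where it matters.

This advice rests on one laboratory's experience with very few strains, which is why your pilot matters. Mannose and the dilute inoculum are workable choices, but neither has been shown to be the best.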